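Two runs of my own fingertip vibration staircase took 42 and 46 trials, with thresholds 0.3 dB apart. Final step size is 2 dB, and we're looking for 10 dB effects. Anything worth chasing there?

No, that's good agreement. A 0.3 dB difference is well below your 2 dB final step and tiny beside a 10 dB effect. Staircases that stop after a set number of reversals naturally vary in length, so 42 versus 46 trials is ordinary too.

I'd keep the settings and start collecting. Expect naive participants to repeat less closely than you did, perhaps within a few dB. Give them a short practice, average two runs per condition, and keep contact site, force and finger temperature consistent, since cold fingers raise thresholds, particularly at high frequencies.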